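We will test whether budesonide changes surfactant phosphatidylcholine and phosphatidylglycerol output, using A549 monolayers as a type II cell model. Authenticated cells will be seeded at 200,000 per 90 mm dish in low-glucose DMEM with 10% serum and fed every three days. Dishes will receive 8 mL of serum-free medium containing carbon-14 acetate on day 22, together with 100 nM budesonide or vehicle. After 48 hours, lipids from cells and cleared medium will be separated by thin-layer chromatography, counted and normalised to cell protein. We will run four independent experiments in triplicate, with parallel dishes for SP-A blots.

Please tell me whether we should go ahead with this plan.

The comparison is well replicated, but it needs a measurable baseline. What will the vehicle dishes be producing after three weeks without passage? Crowding gives reason to suspect stress, and dying cells shed membrane lipid that could pass for secretion. How early output declines cannot be calculated, however, and the experimental evidence on it is limited. Phosphatidylcholine secretion tends to be highest around day 7, and phosphatidylglycerol synthesis may be best earlier still. By your harvest, you risk poor secretion, almost no new phosphatidylglycerol and substantial cell death, even with regular feeding. Old cultures can express plenty of SP-A, so a good blot would not show useful maturation.

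Move the experiment forward, adding acetate with budesonide or vehicle on day 5 and harvesting on day 7. The late decline is more certain than the best day, so include a day 4 harvest in the first run to compare lipid counts. Check annexin V and propidium iodide staining in unlabelled dishes from both arms.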